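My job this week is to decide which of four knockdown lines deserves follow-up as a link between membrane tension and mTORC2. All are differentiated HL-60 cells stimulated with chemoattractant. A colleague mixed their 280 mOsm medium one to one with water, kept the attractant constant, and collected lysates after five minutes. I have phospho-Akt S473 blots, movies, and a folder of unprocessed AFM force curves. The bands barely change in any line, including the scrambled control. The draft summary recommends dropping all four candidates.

Before discarding any gene, I need evidence that tension rose. This mixture gives 140 mOsm, which stimulated HL-60 cells can absorb with no detectable change in tether force. Flat blots could simply mean that we never delivered the stimulus.

I'll look for surviving leading edges in the movies, then compare breakage forces within cells, keeping only single tethers that broke within 15 seconds. If force is flat, the screen cannot rank these candidates.

Next I'll take control cells to 140, 105 and 70 mOsm, adding V(280/C − 1) of water to volume V for target C, with attractant held steady. I want the mildest dose that reliably raises force at five minutes. I expect 70 to work, but the threshold is unknown and other labs report mixed outcomes, so I must check ours.

Then I'll repeat the blots and measure every line's force before and after dilution, since different baselines can converge at 70 mOsm. A line whose tension rises without the control's Akt response earns follow-up by 40% radial stretch, compared with plating on a pre-stretched substrate.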